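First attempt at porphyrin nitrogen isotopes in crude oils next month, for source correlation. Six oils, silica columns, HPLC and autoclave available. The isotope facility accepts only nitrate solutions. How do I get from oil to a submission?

Isolate the porphyrins, then oxidize them to nitrate. Load about 0.5 g oil onto silica and elute with hexane, then increasing dichloromethane. Nickel porphyrins precede vanadyl ones. Purify by HPLC, watching 400 nm and the full spectrum, because coeluting carbazoles also contribute nitrogen.

Bleach about 50 to 100 nmol N in solution under UV in quartz for roughly six hours. Dry completely in combusted vials, add 1 mL fresh 0.05 M low-nitrogen potassium persulfate in 0.5 M NaOH, cap tightly, and autoclave for an hour at 121°C. The large excess of base seems to help porphyrins oxidize fully, but keep the UV step unless your own fractions give the same yield and δ15N without it.

Measure nitrate recovery and submit frozen with procedural blanks, after confirming the facility's pH, concentration and salt requirements.

Rehearse first with a porphyrin of known δ15N, aiming above 90% recovery. Collect whole peaks and compare the same fraction across all six oils.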